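When a relative measurement changes, which half of it has moved? In zebrafish gene editing, precision is the number of exact insertions divided by all edits. A guide modification that prevents some faulty edits raises precision without detectably adding exact ones. The improvement comes mainly from a smaller denominator.

A real change can also disappear. When one ureter of a mouse is blocked, the opposite kidney seems a natural control. Yet its mitochondria can suffer too, possibly from extra workload, so comparing the sides understates the injury. In both cases, something treated as a fixed standard is itself responding.

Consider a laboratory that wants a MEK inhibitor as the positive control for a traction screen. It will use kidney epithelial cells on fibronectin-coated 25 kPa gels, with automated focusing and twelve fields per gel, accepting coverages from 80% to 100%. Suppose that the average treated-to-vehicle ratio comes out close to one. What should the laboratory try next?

The vehicle average corresponds to the edit total and the opposite kidney: it is trusted to stand still, although it spans different culture states. The resemblance is only arithmetical. Here the reference varies with confluence, so adding another untreated group, as one would add sham-operated mice, would not be enough.

Control traction in this system can be nearly three times as high at 80% coverage as at closure, with inhibited cells remaining between those levels. Why is unknown, and the evidence is limited. Pooled fields could thus cancel two opposite effects, and a useful compound would be discarded.

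The next experiment should test whether the inhibitor lowers relative traction before closure and raises it afterwards. Cross vehicle and inhibitor with 80% and fully closed cultures, keeping culture time and exposure equal. Never group nearly closed fields with closed ones. Plot both groups' absolute traction to identify which moves, and only then specify the screen's coverage and the direction expected of its positive control.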